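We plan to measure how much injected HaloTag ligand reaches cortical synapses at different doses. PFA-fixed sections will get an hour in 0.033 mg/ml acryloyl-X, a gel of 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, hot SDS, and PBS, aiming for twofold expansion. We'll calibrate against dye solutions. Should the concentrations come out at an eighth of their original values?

That arithmetic assumes that every labelled molecule stays put through a treatment meant to pull the sample apart. Cargo is only as secure as its carrier, and external standards can't reveal what has escaped from a specimen.

In your sections the carrier is the tagged protein. Any copy held in place by its neighbours, with no gel anchor of its own, may leave in hot SDS with the ligand still attached. At a true twofold you could therefore get less than an eighth, by an unknown margin, and decide that you need a higher dose than you really do.

Drop the SDS and its heating step, which this gel doesn't require at twofold. Move the trimmed sections directly into pure water, for three washes of one hour. With the tissue intact, water should take them to about double their width and no further.

Reports from other labs are mixed, with cracking under a different recipe, so pilot a single section. Check that it is whole and undistorted, measure its expansion from landmarks, and see whether summed, background-subtracted signal is conserved across matched regions.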